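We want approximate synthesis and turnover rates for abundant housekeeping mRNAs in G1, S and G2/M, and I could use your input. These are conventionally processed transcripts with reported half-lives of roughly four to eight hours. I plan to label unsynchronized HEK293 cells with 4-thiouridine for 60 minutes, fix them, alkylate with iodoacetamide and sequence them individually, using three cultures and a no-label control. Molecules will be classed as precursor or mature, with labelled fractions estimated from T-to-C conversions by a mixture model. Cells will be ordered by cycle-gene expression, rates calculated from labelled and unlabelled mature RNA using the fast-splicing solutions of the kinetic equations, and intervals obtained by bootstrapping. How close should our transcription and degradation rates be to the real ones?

Following a new transcript, I first see it spend some time as precursor, which the fast-splicing solution ignores. Conventional processing takes roughly five to fifteen minutes, so precursor is only a few percent of a pool lasting four to eight hours. Against a 60-minute pulse, that delay could lower labelled mature RNA by roughly 10–25%. Seriously confusing synthesis with decay would require much slower or strongly phase-dependent processing, which I don't expect here.

Next, the molecule must be captured and recognized. About 8–16% should be new, which is measurable for abundant transcripts pooled by phase, given the mixture model and no-label control. Capture losses largely cancel in that fraction, although they remain in absolute synthesis rates.

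Finally, the transcript either decays or passes to a daughter cell. With a roughly daily doubling, treating abundance as steady would add about 0.03 per hour to true decay constants of 0.09–0.17. That is a moderate bias, avoidable by letting abundance change along the ordered cycle.

I would expect useful approximate rates, roughly within a few tens of percent, with the fast-splicing assumption adequate for your purpose. Transcription will be in captured-molecule units unless you calibrate capture efficiency. Twofold phase differences should be credible, while very small ones could reflect biases that bootstrapping omits.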